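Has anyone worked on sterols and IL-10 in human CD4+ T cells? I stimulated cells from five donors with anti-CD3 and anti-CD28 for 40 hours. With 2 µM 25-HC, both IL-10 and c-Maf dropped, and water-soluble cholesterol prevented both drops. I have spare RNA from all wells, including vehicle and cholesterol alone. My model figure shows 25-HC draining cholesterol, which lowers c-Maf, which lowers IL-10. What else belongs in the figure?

Add a panel showing SREBP-2 targets in the cells that received both sterols. Your model assumes those genes stayed off, yet in activated T cells soluble cholesterol can bring them back along with IL-10. Nobody knows why.

Use the spare RNA to measure HMGCS1, FDFT1, DHCR7 and LDLR in all four groups. Take ΔCt as target Ct minus reference Ct, then plot 2^(−ΔCt) as a fraction of each donor's vehicle value.

Persistent repression with normal IL-10 would favour cholesterol bypassing the block. Restored transcripts would leave you unable to tell whether you supplied missing cholesterol, restarted synthesis or neutralised 25-HC. Your legend should then say that cholesterol opposed 25-HC and IL-10 followed biosynthetic gene expression.

For separate evidence that the pathway matters, try atorvastatin at doses around 5 µM and ask whether 250 µM mevalonate reverses its effect. Leave out "draining" until you have measured cellular cholesterol. Draw the c-Maf arrows dashed, too, since recovering alongside IL-10 does not establish that it mediates the effect.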